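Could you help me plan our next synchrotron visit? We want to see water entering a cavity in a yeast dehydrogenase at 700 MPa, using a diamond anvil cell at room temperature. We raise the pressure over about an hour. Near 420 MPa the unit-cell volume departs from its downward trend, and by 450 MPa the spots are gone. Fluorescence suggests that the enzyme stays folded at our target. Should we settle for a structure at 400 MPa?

Calling 450 MPa the limit could understate your crystals' range considerably. Your ramp may be driving them through a transition too abruptly, leaving mixed conformers that ruin lattice order. Don't rely on recovery at the target. Park a fresh crystal near 300 MPa, two-thirds of the failure pressure, provided volume still falls linearly there. Leave it for 12–16 hours, even if the spots weaken. Then recheck the pressure, step up to 700 MPa and collect when stable. This approach rests on one protein, so try it on a spare first.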